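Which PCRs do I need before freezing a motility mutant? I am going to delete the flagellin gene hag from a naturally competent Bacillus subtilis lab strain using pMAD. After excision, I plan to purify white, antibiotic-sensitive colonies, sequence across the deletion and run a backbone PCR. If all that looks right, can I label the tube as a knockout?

Not yet. Those tests cover the native locus and the vector, but a clone made this way can retain the gene elsewhere. The evidence is just a passing observation, and the frequency is unknown, but checking is cheap.

Start with two primers lying entirely within the deleted part of hag, avoiding sequence shared with paralogs. The parent should amplify, water should not, and every candidate should yield an unrelated control product. Restreak hag-positive candidates and drop any that remain positive on fresh DNA. Label the tube once your planned checks pass and this controlled reaction is negative.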